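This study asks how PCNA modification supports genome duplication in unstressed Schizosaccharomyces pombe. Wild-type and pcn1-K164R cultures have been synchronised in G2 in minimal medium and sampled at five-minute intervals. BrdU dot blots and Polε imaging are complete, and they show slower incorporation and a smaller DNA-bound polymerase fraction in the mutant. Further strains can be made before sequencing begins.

**Attribution.** Both existing defects will be reported as allele effects unless ligase deletions reproduce them, because K164R probably compromises PCNA independently of modification. We will add rad18Δ, pli1Δ and rad18Δ K164R, scoring S-phase entry and progression separately. We expect near-normal bulk progression in rad18Δ and normal Polε binding in both single deletions, but will verify this because evidence across laboratories is inconsistent. Assignment to ubiquitylation requires a phenotype shared by rad18Δ and K164R, with no worsening in the double mutant.

**Primary comparison.** Bulk curves can conceal regional delays, so we will sequence BrdU immunoprecipitates from rad18Δ and wild type. Local replication per 300 bp bin will be G × E / E_final. Here G is the fraction of the final dot-blot signal, E is depth-normalised enrichment over unreplicated input, and E_final is that enrichment after replication. Cumulative normal fits against G will be compared at 0.25, 0.5 and 0.75. We predict delays in late regions between origins.

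**Support and limits.** We will test for reduced late-S chromatin PCNA and increased labelled gap filling. Single deletions cannot exclude redundant modifications.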